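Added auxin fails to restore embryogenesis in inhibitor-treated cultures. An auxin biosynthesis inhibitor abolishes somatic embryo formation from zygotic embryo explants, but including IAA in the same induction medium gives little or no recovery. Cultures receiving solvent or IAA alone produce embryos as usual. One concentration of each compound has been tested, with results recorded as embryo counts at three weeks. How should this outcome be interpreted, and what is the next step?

The result is inconclusive, because a failed rescue at one pair of concentrations cannot separate auxin depletion from toxicity. The next step is to check whether the explants survived and when treatment began, then run a dose matrix.

The inhibitor concentration may be high enough to cause damage that auxin cannot reverse. Timing can also matter: Arabidopsis embryos plated straight onto yucasin after dissection can all die, leaving nothing to rescue. Alternatively, too little IAA persists, since it degrades in light and is rapidly metabolised. Normal embryogenesis on IAA alone does not show that it was active. Finally, embryogenesis may require local auxin production that a uniform supply cannot replace.

Test the inhibitor at zero, one tenth, one third and the full current dose against 0, 0.1, 1 and 10 µM IAA, with matched solvent and three plates of ten explants each. For yucasin in Arabidopsis, give all groups one day on inhibitor-free induction medium first. Add fresh IAA to cooled medium, culture under yellow-filtered light and transfer weekly. Inspect at days 3 and 7, then score survival, callus and embryos separately at three weeks.

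Early bleaching regardless of IAA suggests toxicity, whereas rescue at an intermediate inhibitor dose supports auxin depletion. If tissue stays healthy without forming embryos, try the more stable NAA and check the auxin response with DR5, if available.

Should rescue still fail, test an inhibitor of the other biosynthetic step (kynurenine for TAA1/TAR, yucasin for YUCCA) or biosynthesis mutants before arguing that local synthesis is required.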